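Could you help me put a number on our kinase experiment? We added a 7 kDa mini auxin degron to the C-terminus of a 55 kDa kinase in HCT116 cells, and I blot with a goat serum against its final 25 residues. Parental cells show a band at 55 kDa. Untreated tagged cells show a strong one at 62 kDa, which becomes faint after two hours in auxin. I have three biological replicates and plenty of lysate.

The usual approach is to compare treated and untreated bands, which fails if tagging a terminus stops the serum against it from binding. Your untreated cells show the fusion at 62 kDa, so your serum binds it and you can go ahead.

Dilute untreated tagged lysate to find the linear range and detection limit. Within that range, subtract background from each 62 kDa band and normalise to total protein. Calculate 1 − (auxin signal / untreated signal) for each replicate, then report the mean and spread as your depletion.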